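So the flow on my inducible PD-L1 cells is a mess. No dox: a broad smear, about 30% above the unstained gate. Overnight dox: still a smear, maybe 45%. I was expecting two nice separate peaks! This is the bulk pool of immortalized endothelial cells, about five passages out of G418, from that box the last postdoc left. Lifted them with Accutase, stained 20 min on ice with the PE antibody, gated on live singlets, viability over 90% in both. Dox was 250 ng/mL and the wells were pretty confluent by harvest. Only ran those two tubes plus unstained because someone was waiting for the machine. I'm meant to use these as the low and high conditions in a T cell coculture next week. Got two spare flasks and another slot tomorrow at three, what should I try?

My best bet is a mixed pool in which only a minority of cells induce, on top of the PD-L1 that endothelial cells often express anyway. Split one flask today to about 50% confluence with 0, 1 and 2 µg/mL fresh dox, and keep the other for expansion and freezing.

Tomorrow, run those alongside a PE isotype and, if available, parental cells with and without overnight IFN-γ (20 ng/mL) as a staining control. Compare median PE and the bright tail, since percent above unstained tells you little. I'd consider these causes, in order:

1. Many cells have silenced the construct or never had it. Expect a bright minority while the rest stay put at both doses. Check how the line was immortalized, because some already carry neo resistance, making G418 useless for selection. Also check whether rtTA needs its own drug. Sorting is the fix, as reselection may not remove nonresponders.
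2. Induction was too weak. If the whole population shifts with more dox and less crowding, use those conditions. Keep spare wells for 48 hours, which may separate better.
3. The baseline is endogenous PD-L1, background or leak. Parental cells matching your no dox sample point to the first two, which the isotype helps distinguish. If the parentals are dimmer, suspect leak and try tetracycline-free serum. If leak persists, check whether the line was immortalized with a Tet-Off system, whose activator tTA can drive your promoter without dox. That would call for another host or a non-Tet switch.

Book a sorter now. If you see a bright tail, collect the top 10 to 20% after induction, expand without dox, and confirm that PD-L1 falls again. Allow one to two weeks, so the coculture may slip.

If next week is fixed, use induced cells with a PD-L1 blocking antibody versus isotype, at about 10 µg/mL, which tests PD-L1 dependence without needing two peaks. Include a dox control for the T cells, and stain the endothelial cells again at the end, because IFN-γ from activated T cells can turn your low condition high.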